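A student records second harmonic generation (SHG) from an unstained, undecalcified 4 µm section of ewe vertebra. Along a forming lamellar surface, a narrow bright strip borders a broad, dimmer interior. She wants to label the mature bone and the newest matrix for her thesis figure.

**Which region is probably mature bone?** The dimmer interior is. Deep unmineralized osteoid is expected to be brighter, possibly because mineral attenuates SHG from bone.

**Does the strip contain more fibrils?** No, deep osteoid has far fewer. Its collagen molecules appear ordered enough to generate signal, so brightness ranks fibril content backwards.

**How can she confirm her labels, given that evidence for this pattern is sparse?** She should map mineral on that same section and register the images using osteocyte lacunae. Bordering matrix with SHG but little mineral is provisionally deep osteoid.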